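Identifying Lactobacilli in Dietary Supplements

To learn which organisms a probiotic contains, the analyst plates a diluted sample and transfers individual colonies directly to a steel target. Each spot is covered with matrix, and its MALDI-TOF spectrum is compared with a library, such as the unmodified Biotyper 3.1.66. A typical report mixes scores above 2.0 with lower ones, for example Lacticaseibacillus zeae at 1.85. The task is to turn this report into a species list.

Name and score must be read together. In this setting, an L. zeae result between 1.7 and 2.0 usually comes from L. rhamnosus. One might suspect L. casei, a closer relative with a single library entry, and reason that L. rhamnosus would have found one of its thirteen. However, plentiful entries do not guarantee a correct match.

Begin, therefore, with an L. rhamnosus PCR that excludes both relatives, and rename the isolate only after independent confirmation. This expectation rests on narrow evidence and may fail with newer libraries, full protein extraction, or raw milk isolates.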